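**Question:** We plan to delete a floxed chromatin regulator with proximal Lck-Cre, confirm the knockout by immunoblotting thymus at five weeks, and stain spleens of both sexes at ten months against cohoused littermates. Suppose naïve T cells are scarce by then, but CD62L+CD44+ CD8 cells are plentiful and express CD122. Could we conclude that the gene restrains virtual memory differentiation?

**Best answer:** You would be verifying the alteration in one population and interpreting another, months of turnover later. Whenever an alteration misses a few cells and handicaps the rest, the missed cells can inherit the space. A minority too small to see at the outset may end up as nearly everything you collect.

Your missing naïve cells hint at such a handicap. T cells divide to fill a depleted compartment and turn CD44-high as they do, so cells that dodged Cre could look just like your population, CD122 included. You would be crediting mutants with a new fate when they were actually disappearing.

This happens in CD4-Cre knockouts despite better than 99% thymic deletion. There, naïve loss with retained or increased CD44-high cells should make you suspect undeleted cells first, in either lineage and even in young mice. Whether your driver does the same needs testing.

Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, in young and ten-month-old animals. Run genomic PCR that distinguishes floxed from deleted alleles, followed by qPCR if both bands appear. Full deletion leaves altered differentiation or homeostatic expansion of mutants open. If the gene is retained, conclude that mutants fail to persist or compete, and make no claim about their becoming memory cells.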